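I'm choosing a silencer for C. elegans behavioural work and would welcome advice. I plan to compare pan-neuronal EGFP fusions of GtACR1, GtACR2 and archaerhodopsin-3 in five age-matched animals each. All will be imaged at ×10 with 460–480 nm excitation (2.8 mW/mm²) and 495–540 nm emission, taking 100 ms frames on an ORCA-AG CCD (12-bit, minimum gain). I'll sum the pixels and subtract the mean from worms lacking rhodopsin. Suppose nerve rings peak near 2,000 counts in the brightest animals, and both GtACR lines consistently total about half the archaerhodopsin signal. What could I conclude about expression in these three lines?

Consider what the worm experiences when the shutter opens. Your blue light also excites the silencers, so if the animals have had retinal, the GtACR channels open within milliseconds and archaerhodopsin does some pumping. The worm may go limp, but its stock of fusion protein was built over hours and will not change during a brief mounting and exposure. Relaxation or slight movement mostly redistributes photons among pixels, which your sum tolerates provided the same anatomy stays in the field.

The EGFP does feel its immediate surroundings. Proton export by archaerhodopsin could make the cytoplasm more alkaline and brighten the tag. However, EGFP has a pKa near 6 and is already roughly 90–95% bright at resting cytoplasmic pH, leaving nowhere near a twofold gain. The GtACR neurons would instead have to acidify to about pH 6, which is implausible in a brief exposure.

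An excited tag can also pass energy to the neighbouring retinal chromophore. That could shift the ratio somewhat, but explaining it entirely would require both GtACRs to quench their tags twice as strongly as archaerhodopsin does. All three absorb within EGFP's emission range, and the two spectrally different GtACRs agree, so I think this is an unlikely main cause. The photons that reach the camera should be counted proportionally, since 2,000 counts is only about half its 4,095 ceiling, and your control subtraction removes average autofluorescence and offset.

You can reasonably conclude that both GtACR lines carry roughly half as much fluorescent fusion protein as the archaerhodopsin line, and similar amounts to each other. This describes total expression in these particular lines, including any protein held inside the cell, so it does not measure functional surface protein. If the GtACR lines silence behaviour with less light, greater overall expression would not be the explanation.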